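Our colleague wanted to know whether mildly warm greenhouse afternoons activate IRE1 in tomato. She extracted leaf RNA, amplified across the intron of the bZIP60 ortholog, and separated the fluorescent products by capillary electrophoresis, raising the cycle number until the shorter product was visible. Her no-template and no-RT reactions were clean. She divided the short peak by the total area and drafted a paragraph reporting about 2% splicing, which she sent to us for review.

Amplify tomato genomic DNA alongside the leaf cDNA, and subtract its spliced-size signal before claiming any splicing. PCR across the bZIP60 splice site can make a short product from unspliced template, probably because of the double hairpin. That could explain the whole peak, and your blanks lack the template needed to show it. The evidence comes from Arabidopsis and the product has not been sequenced, so this control must establish whether it occurs in tomato, and how much.

1. Run genomic DNA replicates at approximately the samples' unspliced input, with identical primers, polymerase and cycling, on the same capillary run. Add a DTT-treated sample and, if available, cDNA from IRE1-deficient plants, which also covers reverse transcription artifacts.

2. Dilute the template to check that both peaks respond linearly. Your extra cycles may have saturated the unspliced signal, inflating the percentage.

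3. If no conditions keep both linear, measure copies. Serially dilute in vitro transcribed spliced RNA, starting with roughly 1 to 1,000 copies, process it like the samples, and fit area against copies over the linear range. Spliced copies per microgram equal N × D / m − B, where N is interpolated copies, D is the cDNA dilution factor, m is micrograms of input RNA, and B is the genomic background on the same scale.

4. If both are linear, calculate f = S / (S + U) from the spliced and unspliced molar signals, and the equivalent fraction b for genomic DNA. Percent spliced is 100 × (f − b) / (1 − b). A third, slower peak is probably heteroduplex, so assign half to each form.

5. Set the threshold three standard deviations above mean background. Confirm that the DTT sample clearly passes and that any IRE1-deficient sample corrects to about zero.

If the warm leaves fall short, write "no splicing detected above background." That wording leaves room for activity below the assay's sensitivity.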